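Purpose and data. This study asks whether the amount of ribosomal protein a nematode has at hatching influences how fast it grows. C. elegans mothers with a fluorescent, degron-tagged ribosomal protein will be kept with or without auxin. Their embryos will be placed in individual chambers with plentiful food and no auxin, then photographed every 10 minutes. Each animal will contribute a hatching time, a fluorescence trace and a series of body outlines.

**Strain decision.** The TIR1 driver will be fixed before any dose optimization. We will use homozygous sun-1p::TIR1, which acts in the germline and early embryo. We will avoid gld-1p because it can fail to lower hatchling protein even at 1 mM auxin, which would make unchanged growth uninformative. Mothers will receive 250 µM IAA for 24 hours from L4 at 25°C, with untreated mothers of the same strain as controls.

**Depletion check.** Background-subtracted fluorescence at hatching will be divided by body area and normalized to controls. We will titrate toward a 10-15% reduction. If high doses do nothing, we will replace the driver. This check is required because driver guidance comes from a single protein.

**Primary outcome.** We will estimate volume from straightened outlines, apply a three-point median filter, and fit ln V against time by robust regression over 2.5-6 hours after hatching. Later endpoints could miss the effect, as protein and growth largely recover within L1.

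**Interpretation.** Conclusions will concern hatching with less protein, without distinguishing maternal loading from embryonic degradation.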